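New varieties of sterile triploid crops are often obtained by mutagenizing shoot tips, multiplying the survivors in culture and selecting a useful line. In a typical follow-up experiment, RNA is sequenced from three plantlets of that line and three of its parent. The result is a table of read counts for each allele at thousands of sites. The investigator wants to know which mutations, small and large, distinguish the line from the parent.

Small and large changes need different rules. For point markers, require agreement among all replicates and absence from related cultivars. For large deletions, examine each plantlet alone. Plantlets can inherit different cell lineages, so a consensus filter can discard the line's commonest deletion because one sampled plant lacks it. Pooling also fails: equal amounts of deleted and intact material give an allele fraction near 1/6, which still looks heterozygous.

Select sites heterozygous in every parental replicate, with depth above 10 and more than five reads per allele. Plot each plantlet's allele losses at well-covered sites, seeking runs across neighboring genes. Comparisons among parental samples give the background. Within a one-copy deletion, surviving heterozygous sites move from 1/3 or 2/3 toward 1/2. Keep partial losses and regions seen in just one sample.

Next, sequence two sites per region in genomic DNA to exclude allele-specific expression. With parental controls, test dozens of plantlets for prevalence and several organs per plant for chimerism. Confirm copy number by DNA depth or digital PCR.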